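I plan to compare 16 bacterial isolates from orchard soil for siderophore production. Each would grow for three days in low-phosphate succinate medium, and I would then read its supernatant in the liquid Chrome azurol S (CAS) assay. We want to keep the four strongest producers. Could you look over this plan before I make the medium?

Succinate alone can hide strong producers, as can glucose alone. Low phosphate can also cost a rhodococcus up to two-thirds of its yield.

Grow each isolate separately on 20 mM glucose, 30 mM succinate and, if feasible, 5 mM benzoate, in M9-type medium with about 70 mM phosphate and no added iron. On days 3, 5 and 9, dilute supernatants and medium blanks fivefold in water, add CAS reagent and read at 630 nm. Convert (blank − sample)/blank using desferrioxamine B standards in equally diluted medium, then multiply by five. Keep the four isolates whose best titers are highest.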